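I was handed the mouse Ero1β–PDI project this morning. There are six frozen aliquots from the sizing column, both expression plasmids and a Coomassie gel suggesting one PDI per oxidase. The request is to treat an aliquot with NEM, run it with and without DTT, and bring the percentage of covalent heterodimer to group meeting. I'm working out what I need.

My concern is whether the bond will survive until I load it. PDI's resolving cysteine sits right beside the link. If it is buried, as seems likely, NEM will miss it, and it can cut the link once SDS opens things up. A mostly covalent preparation could then look mostly noncovalent. Titrating NEM would just reproduce the loss.

So I'll first confirm the 1:1 ratio under reducing conditions. Then I'll block with 20 mM NEM for 10 minutes at room temperature and heat in nonreducing SDS buffer for 5 minutes at 95°C. With matched loads, apparent linkage is 1 − (nonreduced monomer signal ÷ reduced monomer signal).

I also need primers today, to put alanine at the mouse equivalent of human Cys400 and, separately, at the other site's resolving position. Much more heterodimer, migrating where the wild-type one does, would point to cleavage during preparation. A shifted band might be non-native.

My slide will say "at least" for wild type, with the ratio and mutant value beside it. I can't substitute the mutant number, since that protein may accumulate an otherwise transient bond.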